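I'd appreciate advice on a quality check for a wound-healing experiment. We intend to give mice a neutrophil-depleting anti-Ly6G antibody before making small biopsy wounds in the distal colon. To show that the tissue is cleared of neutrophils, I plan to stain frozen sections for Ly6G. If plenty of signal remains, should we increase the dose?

Judge depletion by staining for neutrophil elastase, and don't raise the dose on the strength of leftover Ly6G. In young adult female mice, healthy distal colonocytes express Ly6G themselves and stain strongly, so a bright section need not contain many neutrophils. How a depleting antibody affects that epithelium is untested, so allow for epithelial signal in your treated animals. The injected antibody can also block your staining antibody, which makes a dim section poor evidence of success.

Collect wounds at the same distance from the anus in depleted and isotype-treated mice, along with matching tissue from healthy, untreated animals. Position matters because proximal epithelium has little or no Ly6G. Fix, permeabilise and block 10 µm frozen sections, then apply conjugated elastase and Ly6G antibodies overnight at 4 °C. The healthy tissue will show how much Ly6G the lining contributes in your colony.

Count elastase-positive cells per unit area around each wound. If they are largely gone compared with the isotype group, keep your current dose, however bright the epithelium is.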